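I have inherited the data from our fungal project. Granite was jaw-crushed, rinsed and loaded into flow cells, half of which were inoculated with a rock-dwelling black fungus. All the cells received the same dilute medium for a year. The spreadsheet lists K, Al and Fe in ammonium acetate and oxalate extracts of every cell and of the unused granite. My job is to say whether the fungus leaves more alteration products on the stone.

Most people would start by deducting the unused granite and calling the remainder alteration products. For that to work, the granite's own contribution would have to hold steady all year, and I cannot assume it did. Newly broken grains can give up more to these reagents than leached ones, even after rinsing, probably from damaged surfaces and attached dust. My remainder would be products gained minus reactivity lost, and it could fall below zero while coatings were growing. Raw final yields would err upward, since they include primary mineral.

So I will list the starting and ending amounts simply as acetate-extractable and oxalate-extractable, and label the gap a net change in extractability. For the fungal effect, I will subtract the mean of the uninoculated cells from that of the inoculated cells and give a confidence interval. Both groups had the same year of flow, so that is a fair comparison, though only a relative one.

Unless surface imaging and extract element ratios point to new phases, I will leave their formation unresolved.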